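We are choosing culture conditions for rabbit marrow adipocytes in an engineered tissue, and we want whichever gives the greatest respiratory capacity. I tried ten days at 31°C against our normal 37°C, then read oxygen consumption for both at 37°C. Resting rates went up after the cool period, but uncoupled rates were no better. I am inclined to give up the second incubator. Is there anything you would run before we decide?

Keep the incubator until you have repeated the comparison with the analyzer at 31°C as well as 37°C, including both cultures each time. A warm assay can erase the lead that cool-adapted adipocytes have in FCCP-stimulated respiration while leaving their faster resting rate visible. You could therefore be discarding a treatment that works.

Calculate each maximum as peak FCCP rate minus rotenone/antimycin rate, per unit of DNA. If the cool cultures lead at 31°C and tie at 37°C, your first readout missed a gain. This behavior is known from mouse cells, so let the repeat decide for rabbit.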